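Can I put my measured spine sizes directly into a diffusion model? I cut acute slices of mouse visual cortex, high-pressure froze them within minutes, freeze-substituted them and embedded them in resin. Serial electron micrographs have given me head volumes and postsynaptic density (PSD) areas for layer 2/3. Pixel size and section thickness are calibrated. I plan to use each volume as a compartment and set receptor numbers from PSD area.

**Best answer:** Images like yours come from tissue immobilized by rapid freezing, after which solvent replaces the ice at low temperature. This preserves dimensions close to those the slice had when it was frozen.

Head sizes become a concern when slices are instead immersed in aldehydes and conventionally dehydrated. Heads can then shrink while PSDs hold their size, so each needs its own calibration, starting from ×1.22 for head diameter, ×1.81 for head volume and ×1 for PSDs. Reports of that effect are mixed, and anyone using that route should check it against frozen samples.

Your slices were high-pressure frozen, which makes them the very reference those factors aim to match. Multiplying your volumes by 1.81 would simply make the compartments about 80% too big.

Go ahead as planned. Sum each head's traced areas and multiply by section thickness, and assign receptors from the measured PSD areas. As usual, exclude ice-damaged regions and incomplete spines. Mention in your methods that slices only approximate intact brain, because cutting can cause swelling.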